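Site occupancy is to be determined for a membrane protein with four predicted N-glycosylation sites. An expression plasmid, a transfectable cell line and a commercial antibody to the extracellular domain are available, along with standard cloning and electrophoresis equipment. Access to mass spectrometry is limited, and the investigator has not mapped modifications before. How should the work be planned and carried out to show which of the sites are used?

Mutate each site and look for faster migration on a western blot, typically 2 to 3 kDa per glycan lost.

1. Express the wild type and digest with PNGase F to establish the deglycosylated size. Include untransfected cells.
2. Make four single asparagine-to-glutamine mutants and the quadruple mutant, and sequence them.
3. Harvest 24 to 48 hours after transfection. Denature at 37 to 50 °C to limit aggregation.
4. Run everything with and without PNGase F on a long gel. A shift that disappears after digestion identifies a used site, while a doublet suggests partial occupancy or differing maturation.
5. If shifts are unclear, restore each site individually in the quadruple mutant.

Add a cytoplasmic tag, since mutations may disrupt antibody binding. PNGase F may do the same if the epitope spans a used site, because it converts that asparagine to aspartate, so check any faint or blank lane with the tag. Reserve mass spectrometry for ambiguous sites or precise occupancy.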